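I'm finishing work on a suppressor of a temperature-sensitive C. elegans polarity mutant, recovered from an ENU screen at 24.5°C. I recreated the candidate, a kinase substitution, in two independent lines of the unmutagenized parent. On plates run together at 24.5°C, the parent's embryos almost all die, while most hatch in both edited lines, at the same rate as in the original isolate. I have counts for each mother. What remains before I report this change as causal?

A screen selects an entire genome, so an isolate's survival can depend on several variants at once. When it does, a candidate recreated alone may rescue poorly at the screening temperature, and slightly cooler conditions are needed to see its effect. Your recreated lines already match the isolate at 24.5°C. The substitution is sufficient there, and you do not need a temperature series to establish causality. Go ahead with the standard validation.

1. Confirm by sequencing that both edited lines carry the intended substitution and retain the original polarity mutation. This excludes a strain mix-up or loss of the lethal allele.
2. Check your records to confirm that all strains were shifted at the same stage and for the same duration, and note the temperature measured at the plates.
3. Calculate each mother's viability as hatched embryos divided by embryos laid. Treat mothers as the replicates, since embryos from one brood are not independent.
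4. Compare each edited line with the parent and the isolate at 24.5°C, giving differences with confidence intervals. Show the two lines separately, because their agreement argues against an accidental change introduced during editing.
5. Revert the substitution in the isolate if you also want to state that it is necessary in that background. Assay the reverted line at 24.5°C beside the parent and isolate. Loss of rescue would support that statement.
6. Introduce the substitution into wild type to measure its own cost. If it lowers viability, multiply the two single-mutant viabilities to obtain the value expected without interaction, and compare the double mutant with that.
7. If you can, image early embryos to see whether polarity itself is restored.

With the genotypes confirmed, you can report that this substitution suppresses the lethality at 24.5°C and reproduces the rescue seen in the isolate.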